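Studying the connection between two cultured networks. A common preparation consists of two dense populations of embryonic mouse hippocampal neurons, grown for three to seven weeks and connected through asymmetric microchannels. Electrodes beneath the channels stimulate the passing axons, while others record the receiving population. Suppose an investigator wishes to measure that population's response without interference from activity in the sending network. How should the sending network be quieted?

The best default is CPP plus CNQX, at 50 µM in the sending chamber. Blocking glutamate receptors eliminates responses there, but axons remain excitable and the receiving population responds much as before. Tetrodotoxin, the obvious alternative, eliminates most of the receiving population's responses, probably by reaching the stimulated axons. An unchanged spontaneous firing rate conceals this loss. Differences in culture age and scoring may contribute to the contrast between the drugs. Nevertheless, choose the antagonists, keep the receiving fluid about 2 mm higher, and compare evoked spike counts with those after a sham exchange.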